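An ecologist who sees a forest score of 40 on a consensus map naturally assumes 40% tree cover. But the score also falls when the source maps disagree. A species living in poorly classified country can thus seem to shun nearly every habitat.

Food scientists likewise read a gel's softness as a weak protein network. Yet calcium can thicken a legume suspension enough to trap air, and heating enlarges the bubbles. The gel then crushes easily, probably because of the holes. Both numbers respond to something besides the property they are taken to measure.

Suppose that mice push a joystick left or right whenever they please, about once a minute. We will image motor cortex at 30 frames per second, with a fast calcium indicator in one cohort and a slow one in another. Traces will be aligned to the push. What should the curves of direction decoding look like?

Here, too, cohorts will be compared on a derived number, and any unrelated trait that feeds it can pass for biology. For decoding onset, the counterpart of map disagreement or trapped air is persistence. Lingering neural activity that differs at the push remains distinguishable backward in time. Expect rising curves, and suspect that their onsets may differ without any difference in planning. A slow indicator, however, only smears activity forward in time, which tends to delay the onset, although a better signal-to-noise ratio can offset this.

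Simple models show that alignment to a self-timed act can yield a long ramp with no forecasting power, its length set by the relaxation time of the underlying neural activity. So sample past-only windows at regular intervals, ignoring when pushes occur, and test on held-out blocks whether they predict left, right or nothing. Compare any aligned curve with a simulation that has that cohort's dynamics and releases pushes through an independent random gate. Permuted labels do not supply this baseline.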